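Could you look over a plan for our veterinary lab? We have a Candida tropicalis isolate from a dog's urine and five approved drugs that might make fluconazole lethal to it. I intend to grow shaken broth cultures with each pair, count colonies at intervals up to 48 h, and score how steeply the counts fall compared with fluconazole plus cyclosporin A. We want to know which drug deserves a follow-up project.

Extend the run to 72 h and score what is alive then. In C. albicans, fluconazole plus cyclosporin A can kill well on the first day and regrow by the third, while an equally fast combination keeps counts down. Your slopes could score those two alike. The evidence is narrow, so let your cyclosporin flasks show whether C. tropicalis does the same.

First read the fluconazole MIC at 24 and 72 h. A rise of more than twofold indicates tolerance, without which this comparison may tell you little.

Start replicate cultures near 10⁵ CFU/ml, including untreated and single-drug controls. At 0, 24, 48 and 72 h, plate washed cells on drug-free agar, even from flasks that look clear. Spread a wide dilution series and 100 µl undiluted, which detects 10 CFU/ml.

Order the drugs by log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h), taking three logs as fungicidal. Those below detection are tied. List first-day killing and any rise from the lowest count separately.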